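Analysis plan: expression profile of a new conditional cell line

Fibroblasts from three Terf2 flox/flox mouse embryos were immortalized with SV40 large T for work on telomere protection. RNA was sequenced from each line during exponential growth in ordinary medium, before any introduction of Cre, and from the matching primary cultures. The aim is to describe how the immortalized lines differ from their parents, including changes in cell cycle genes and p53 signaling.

We expect lower p53 target expression in the immortalized lines, following the standard view of large T. Assuming a quiet pathway becomes unsafe under severe, lasting damage, such as a week without TRF2, when these genes can be induced despite the oncoprotein. The sampled cells have never received Cre, so their telomeres remain capped and that stimulus is absent. We will therefore fit a conventional model with embryo and immortalization as factors, rank genes by the immortalization statistic, and test Hallmark sets. Reduced p53 signaling will be reported as consistent with inhibition by large T.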